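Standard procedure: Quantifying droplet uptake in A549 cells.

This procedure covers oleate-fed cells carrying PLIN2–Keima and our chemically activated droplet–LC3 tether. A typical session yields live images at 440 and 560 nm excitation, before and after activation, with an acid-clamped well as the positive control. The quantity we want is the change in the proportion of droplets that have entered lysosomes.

1. Include a tether unable to bind LC3, at matching expression, because droplet-targeting domains can alter fat storage.
2. Segment on summed channels and compute background-corrected I560/I440. Fix one cutoff at the 99th percentile of neutralized droplets to retain modest shifts.
3. In every condition, identify lipid-stained droplets encased by tagged LAMP1 in three dimensions, using separate channels. This step matters most. Lipid loading can impair acidification, so activated cells may lose the most signal while the clamped well looks normal. Do not require LysoTracker, which has the same weakness.
4. Record the above-cutoff fractions for encased (s), free (b) and total (p) droplets. Calculate (p − b)/(s − b) per condition to allow for changing sensitivity. The estimate becomes unstable as s nears b, so use encasement counts there.
5. Run clamps from pH 4.5 to 7.5 to estimate pH around encased droplets, since the size of this effect is not established.
6. About six hours after activation, assay surface LAMP1 without permeabilization, and triglyceride in cells and serum-free medium. Exocytosis removes delivered droplets, so if it occurs, label the result as current lysosomal residence.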